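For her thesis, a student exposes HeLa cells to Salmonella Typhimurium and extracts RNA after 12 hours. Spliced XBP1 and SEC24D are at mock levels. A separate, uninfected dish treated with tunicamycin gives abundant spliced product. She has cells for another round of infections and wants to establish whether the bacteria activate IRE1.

**1. Most people would first repeat the PCR with more XBP1 targets. Would that settle it?**

No. Those targets all depend on RTCB ligating the cleaved transcript, and RTCB can fall during infection. Phosphorylated IRE1 can signal through TRAF2 to JNK regardless. Her uninfected dish never tested whether infected cells can splice.

**2. What should her next round measure?**

Above all, she needs phospho-Ser724 and total IRE1 blots at 1, 4, 8 and 22 hours, using phosphatase inhibitors. She should divide each infected phospho/total ratio by its matching mock ratio and follow RTCB, JNK phosphorylation and splicing alongside. Independent IRE1 siRNAs will verify the band and test whether JNK activation requires IRE1.

**3. Suppose phosphorylation rises beyond replicate variation while splicing stays flat. What should she write?**

She should write "IRE1 active, XBP1 splicing not induced." That proves neither RNA cleavage nor that RTCB loss is responsible. Not every laboratory sees this pattern, so she must establish it in her own cultures. With RNA alone, her answer remains "undetermined."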